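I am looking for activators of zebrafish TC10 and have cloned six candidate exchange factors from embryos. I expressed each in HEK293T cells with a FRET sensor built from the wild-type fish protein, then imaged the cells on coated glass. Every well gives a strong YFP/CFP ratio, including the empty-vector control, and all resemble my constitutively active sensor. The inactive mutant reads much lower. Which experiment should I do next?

Trypsinize the cells and retest the same candidates in suspension. Your sensor is already at its ceiling, where no GEF could raise it. Trypsinization can drop a TC10 sensor to baseline, although you must confirm this for your fish construct.

Using blank-subtracted YFP/CFP ratios and identically detached mutants, calculate (R − R_inactive)/(R_active − R_inactive) for the empty-vector control. If it is now near zero, look for candidates that increase the ratio. Keep cells attached for any later GAP tests, because those need the high starting signal.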